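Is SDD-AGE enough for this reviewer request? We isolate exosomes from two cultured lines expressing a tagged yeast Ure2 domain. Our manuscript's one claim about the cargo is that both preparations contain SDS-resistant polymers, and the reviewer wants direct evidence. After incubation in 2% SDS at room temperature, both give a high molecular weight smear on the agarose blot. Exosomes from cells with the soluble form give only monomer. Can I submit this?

Yes, you can. Your claim concerns the presence of SDS-resistant polymers, and SDD-AGE tests that property directly.

You would need more if you were arguing that the two preparations hold the same mixture of assemblies, or using size to explain a difference in seeding. Small oligomers are poorly resolved on these gels and detergent-sensitive ones fall apart, so such comparisons require gently cross-linking the unlysed exosomes with glutaraldehyde first. Neither blind spot touches your statement. Whatever else the vesicles carry, the slowly migrating material survived SDS. In fact, cross-linking would spoil this test, because covalent links would hold together assemblies that SDS would otherwise dissolve.

Prepare the figure in the normal way. Show full lanes, including the wells, with the soluble control on the same membrane. Give the SDS concentration, incubation time, and temperature in the legend, include a vesicle marker blot, and confirm the pattern with independent isolations. Then tell the reviewer that exosomes from both lines contain SDS-resistant polymers of the tagged domain.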